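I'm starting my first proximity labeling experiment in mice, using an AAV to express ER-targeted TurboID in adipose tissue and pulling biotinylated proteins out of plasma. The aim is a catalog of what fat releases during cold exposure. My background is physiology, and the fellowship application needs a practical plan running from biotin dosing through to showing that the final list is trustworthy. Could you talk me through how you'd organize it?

I'd organize it as a labeling pilot, a controlled cold experiment and independent validation.

For the pilot, give Cre-dependent AAV8 to Adipoq-Cre mice, starting around 3 × 10^11 genomes each, and wait three weeks. Compare biotin in drinking water (0.5 mg/ml) with daily injections (about 24 mg/kg) for three days. I'd favor injections because cold changes water intake. Confirm labeling in fat and plasma by streptavidin blot, and check that liver lacks TurboID.

Then compare 4 to 6°C with thermoneutrality, labeling during exposure, with about six mice per group, refined from pilot variance. Include Cre-negative mice given virus and biotin at both temperatures to define background. Collect EDTA plasma and the fat depots. Remove free biotin by repeated 3 kDa filtration, since it competes for the beads, then capture on streptavidin, wash stringently and digest for mass spectrometry in randomized order. Pool mice if the signal is weak.

Define hits beforehand, for example twofold over background at 5% FDR, then test for temperature effects. Expect adiponectin, adipsin and enrichment for signal peptides. Validate five to ten candidates by ELISA or targeted mass spectrometry in a fresh cohort without virus, and use explants to distinguish increased release from slower clearance. If you validate by tagging candidates and blotting plasma instead, you can miss real ones through low abundance or tag cleavage. In that case, judge your confirmation rate against the detection rate for at least five similarly tagged, known circulating proteins of varied abundance, and call blank lanes inconclusive.

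State in the application that ER labeling largely misses unconventional secretion and cannot detect lipid mediators.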